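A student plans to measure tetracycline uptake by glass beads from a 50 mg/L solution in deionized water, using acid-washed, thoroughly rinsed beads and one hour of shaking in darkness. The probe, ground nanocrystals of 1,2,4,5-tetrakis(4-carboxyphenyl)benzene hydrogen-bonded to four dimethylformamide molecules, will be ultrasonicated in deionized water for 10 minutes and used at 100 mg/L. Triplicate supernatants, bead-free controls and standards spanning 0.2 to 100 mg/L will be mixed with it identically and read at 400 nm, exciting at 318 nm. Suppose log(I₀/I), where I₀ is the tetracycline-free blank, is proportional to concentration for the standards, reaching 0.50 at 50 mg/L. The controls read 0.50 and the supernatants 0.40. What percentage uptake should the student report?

The student should report 20% uptake. The calibration slope is 0.50/50, or 0.010 per mg/L, so the controls contain 50 mg/L and the supernatants contain 40 mg/L. Uptake is therefore (50 − 40)/50 × 100 = 20%.

Much of the dimming may come from tetracycline absorbing the excitation and emission light, without interacting with the probe. That does not change the result, because this absorption also tracks dissolved tetracycline, and standards and samples are read identically. Clean, well-rinsed glass should add essentially nothing that absorbs at these wavelengths. The bead-free controls retain the full 50 mg/L, so degradation and loss to the vessel are negligible, and the decrease can be attributed to the beads.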